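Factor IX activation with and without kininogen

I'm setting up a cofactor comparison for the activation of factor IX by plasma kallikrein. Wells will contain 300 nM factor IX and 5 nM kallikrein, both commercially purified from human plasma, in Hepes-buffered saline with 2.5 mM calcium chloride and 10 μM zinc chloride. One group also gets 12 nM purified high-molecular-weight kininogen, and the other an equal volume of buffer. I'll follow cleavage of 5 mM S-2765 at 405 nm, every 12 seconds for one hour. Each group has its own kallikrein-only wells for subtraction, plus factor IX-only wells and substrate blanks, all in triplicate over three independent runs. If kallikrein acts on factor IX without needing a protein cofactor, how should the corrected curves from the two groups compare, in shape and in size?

I'll start with what survives the subtraction. Kallikrein cleaves S-2765 itself, giving a roughly straight line that the matched wells remove. Factor IXa accumulates over time, so its contribution should start with almost no slope and steepen, roughly as time squared while activation is steady.

My first concern is whether I could see that contribution. Factor IXa is a poor amidase, and 5 mM substrate will compete with factor IX for kallikrein. However, the high substrate concentration also helps detect factor IXa, and there is sixty times more zymogen than kallikrein. The competition applies equally to both groups, so it should shrink both signals without separating them. Kallikrein's own signal could push the absorbance out of range, so I'd use only the period when the raw readings remain linear with product.

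Could kininogen separate the curves without being a cofactor? It binds kallikrein mainly outside the catalytic domain, and any change in peptide cleavage is covered by its own subtraction wells. It is also a kallikrein substrate, but 12 nM is too little to compete for long. Contaminating factor XIa is more plausible, since factor XI circulates bound to kininogen and activates factor IX efficiently. Tens of picomolar might matter, which would mean roughly a few tenths of a percent of active contaminant. I wouldn't assume that much in a good preparation, but wells containing factor IX and kininogen without kallikrein would be the first check on any apparent enhancement.

So if kallikrein needs no protein cofactor, I expect both corrected curves to start shallow, bend upward and roughly overlap, with similar sizes and similar slopes against time squared. They may be modest beside the kallikrein background. A clear rise without kininogen would show that added kininogen is unnecessary, and overlap would show that it gives no appreciable boost under these conditions.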